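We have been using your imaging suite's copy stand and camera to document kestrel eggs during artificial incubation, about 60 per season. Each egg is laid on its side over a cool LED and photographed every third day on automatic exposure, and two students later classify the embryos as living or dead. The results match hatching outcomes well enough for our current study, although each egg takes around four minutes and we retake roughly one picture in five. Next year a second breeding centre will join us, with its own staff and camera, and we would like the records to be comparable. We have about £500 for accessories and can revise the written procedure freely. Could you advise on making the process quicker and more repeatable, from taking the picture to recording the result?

I'd switch to fixed manual exposure and put the egg in a light-tight cradle. Automatic exposure reacts to stray light and shell colour, which probably explains many of your retakes and makes pictures hard to compare.

- Build two identical cradles with a soft, wipeable black seal, a blackout hood and the same flicker-free LED. Keep the eggs on their sides for continuity with your existing records.
- Mark the camera height, lock focus and white balance, and shoot RAW plus JPEG. Start around f/5.6, ISO 800 and 1/15 second, then adjust on pale and dark eggs to establish early and late incubation presets.
- Take an automatic three-frame bracket, about 1.5 stops apart, which is quicker than a retake.
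- Tether the camera to a laptop, fire it remotely and scan a barcode on the egg's record card to name the files.
- Watch for movement for ten seconds and record it immediately, since stills lose your best evidence of life.
- Have both students score independently in a shared form, choosing living, dead or unreadable and noting the evidence. Mottled shells can hide vessels and healthy late eggs are mostly dark, so never discard on an image alone.
- For doubtful eggs from mid-incubation onwards, try an extra view lit from the blunt end. The air cell's border tends to stay sharp in life and blur as dead or infertile contents break down. This is unproven in kestrels, so check it against hatching outcomes before adopting it.

Identical settings won't give identical pictures on different cameras. Photograph the same type of diffuser and neutral density filter over each lamp at the start of every session, with a scale, and match brightness and framing. Before the season, have both centres score about 40 existing images blind, agree rules for the disagreements, and put examples in the procedure.

Allow roughly £140 for lamps, £80 for cradles and hoods, £120 for cables, releases and scanners, and £40 for references, leaving £120 for a second stand. If the other centre has one and late eggs cause most of the doubt, put that towards an egg heart monitor instead.

One to two minutes per egg is a reasonable target. Rehearse on quail eggs, whose blotched shells make good stand-ins.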